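Dividing a phosphoprotein's Western blot band by the total for that protein is meant to correct for how much is present. Yet long treatment with certain inhibitors of the kinase AKT can lower total AKT, for unknown reasons, and so inflate its apparent phosphorylation.

Immunologists likewise judge mutant B cells against normal cells in the same mouse. A vigorous mutant can slow its neighbours' division, so the gap exaggerates its own gain. In both cases the yardstick behaves differently from how the calculation assumes.

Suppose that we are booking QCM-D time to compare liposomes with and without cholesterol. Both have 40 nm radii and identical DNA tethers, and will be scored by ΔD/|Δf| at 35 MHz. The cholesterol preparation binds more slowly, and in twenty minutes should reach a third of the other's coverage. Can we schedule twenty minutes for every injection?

Equal times leave unequal denominators, which is harmless only if both signals scale alike. Here the yardstick is |Δf|, and it outpaces ΔD: it is proportional to coverage, while hydrodynamic interactions hold ΔD to about coverage^0.85. The cholesterol sample gains nearly 20% in ratio merely by being sparse, which could conceal stiffening.

The biologists can turn to an independent control, but nothing is wrong with |Δf| as a measure of amount. What needs replacing is the assumed proportionality. Linear extrapolation, appropriate for directly adsorbed particles, cannot help, because a ratio varying as |Δf|^−0.15 never levels off.

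Keep the schedule, provided that both signals clearly exceed drift. Zero them before injection, confirm log–log slopes near 0.85, and compare a in ΔD = a|Δf|^0.85. Then check that each a holds when refitted over the frequency range common to both samples.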